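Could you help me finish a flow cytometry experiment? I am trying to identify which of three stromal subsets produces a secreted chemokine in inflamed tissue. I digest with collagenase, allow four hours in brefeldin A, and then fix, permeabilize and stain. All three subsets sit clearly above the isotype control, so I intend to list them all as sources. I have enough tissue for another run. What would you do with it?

Use it to measure surface staining. Your protocol also detects chemokine captured from neighbors, which brefeldin A does not remove and an isotype cannot reveal.

Stain one aliquot intact and cold, then fix and permeabilize it. Stain a matched aliquot after permeabilization. Subtract each aliquot's own background, then calculate total minus surface from each subset's medians. This only approximates internal protein, because fixation alters staining.

Measure the transcript in sorted subsets too, and list as producers those whose internal protein and RNA agree. Mainly surface signal with little RNA points toward capture.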